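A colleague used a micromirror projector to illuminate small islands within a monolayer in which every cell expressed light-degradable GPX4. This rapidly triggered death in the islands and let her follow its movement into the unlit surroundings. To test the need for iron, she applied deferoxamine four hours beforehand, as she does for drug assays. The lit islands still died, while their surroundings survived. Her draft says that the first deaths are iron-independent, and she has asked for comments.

The draft's conclusion needs a chelator that gets into the illuminated cells. Deferoxamine mostly binds iron outside cells and reaches lysosomes only slowly through endocytosis. When GPX4 is removed quickly, it can contain the spread while leaving the triggered cells to die, probably through their internal iron. Selecting cells with a projector does not change this, and adding more hours of pretreatment is no dependable remedy.

She should repeat the experiment with membrane-permeable 2,2′-bipyridyl. A 100 mM stock contains 15.6 mg per mL of DMSO, and a thousandfold dilution gives the working concentration of 100 µM. She should first try it on unilluminated cultures, reducing the concentration or recording time if they suffer. She can then compare it with 0.1% DMSO, retaining 100 µM deferoxamine as a separate test of spread. Dosing 30–60 minutes before projection is a sensible first choice, and the compounds should remain until imaging ends.

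Before exposure, she should save an image with the projection mask overlaid, because targeted cells will lose their fluorescent tag. Cells inside and outside the mask need separate curves of percent death over time, with treatments compared by area under each curve.

Three controls complete the work. Ferrostatin-1 at 3–5 µM corroborates ferroptosis, which matters because bipyridyl also captures other metals. It must precede illumination, as late addition may save only the surroundings. A GPX4 measurement should confirm that degradation continues under chelation. Finally, projecting the same pattern onto cells whose construct lacks the degron will reveal damage from the light itself.

If bipyridyl protects the islands and these controls hold, the data support iron dependence despite deferoxamine's failure. The contrast between these chelators has been tested only narrowly, with inconsistent findings elsewhere, so she should let her own side-by-side comparison determine the revised wording.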